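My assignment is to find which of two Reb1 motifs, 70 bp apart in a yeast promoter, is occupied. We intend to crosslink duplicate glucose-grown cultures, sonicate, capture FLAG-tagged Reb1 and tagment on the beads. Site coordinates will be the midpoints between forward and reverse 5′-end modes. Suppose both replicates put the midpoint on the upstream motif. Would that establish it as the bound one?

A midpoint is informative only if the two landmarks flank the object, and this plan replaces the landmarks after the object is caught. Whenever a later process creates the ends being measured, their positions partly reflect that process. Its preferences also repeat, so agreement between runs doesn't expose them.

My landmarks should be the shear points around Reb1. Tn5 substitutes its own insertions, putting ends from each strand on either side, probably because severed pieces stay attached through washing. It also favours certain sequences and yields longer inserts. Both modes could therefore mark preferred insertion sites, and I could credit the wrong motif twice. I can't predict the error's size or direction at this promoter.

So the result wouldn't establish it. For this measurement, ligation to sonicated ends is sharper than tagmentation. I'll shear consistently short, purify the eluted, de-crosslinked DNA, repair and A-tail it, and ligate adapters. Then I'll measure summit-to-motif distances at strong, isolated Reb1 sites, and use those with replicate agreement to set a tolerance. If 70 bp falls within it, I'll report the pair as unresolved.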